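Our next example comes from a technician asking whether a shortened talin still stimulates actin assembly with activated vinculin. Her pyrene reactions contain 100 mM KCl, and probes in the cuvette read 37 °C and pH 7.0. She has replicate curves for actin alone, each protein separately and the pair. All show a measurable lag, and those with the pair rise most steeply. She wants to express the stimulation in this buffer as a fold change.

Remember that this activity can be hidden when someone raises the salt but leaves the reaction cool and alkaline. Her cuvette is already at 37 °C and pH 7.0, so that concern does not apply, and she can analyze the curves she has. She fits the steepest part of each, divides that slope by the actin-only slope from the same conditions, and reports the mean ratio and its spread. The single-protein ratios show whether either partner accounts for the effect. That gives her the fold stimulation she wanted.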